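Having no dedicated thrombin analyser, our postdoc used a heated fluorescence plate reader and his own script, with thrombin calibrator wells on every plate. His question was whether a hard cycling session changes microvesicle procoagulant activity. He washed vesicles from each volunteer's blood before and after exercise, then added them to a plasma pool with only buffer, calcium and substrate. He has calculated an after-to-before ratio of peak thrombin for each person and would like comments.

Those ratios are only as good as the resting values, which are likely to be the least trustworthy. Vesicles from rested, healthy people barely overcome the plasma's tissue factor pathway inhibitor (TFPI), whichever reader is used. Thrombin appears late and inconsistently, and often has not subsided when recording stops. The script then lacks the tail it needs to subtract alpha-2-macroglobulin-bound thrombin, so it overestimates the peak. Pairing cannot cancel an error that falls mainly on the weaker sample.

The remedy lies in the plasma. He should go on leaving out phospholipid and corn trypsin inhibitor, but pretreat the pool with function-blocking anti-human TFPI antibodies for 15 minutes at 37°C. A starting dose of 100 µg/mL needs titrating against resting samples and buffer blanks. Calibrators need identical plasma. The pool should come from citrate tubes chosen for minimal contact activation, such as Sarstedt Monovette 0.106 M, so that it does not fire unprompted.

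Performance on his reader is untested. He should verify finished resting curves, close duplicates and blanks that stay flat for 90 minutes, then recalculate the ratios.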